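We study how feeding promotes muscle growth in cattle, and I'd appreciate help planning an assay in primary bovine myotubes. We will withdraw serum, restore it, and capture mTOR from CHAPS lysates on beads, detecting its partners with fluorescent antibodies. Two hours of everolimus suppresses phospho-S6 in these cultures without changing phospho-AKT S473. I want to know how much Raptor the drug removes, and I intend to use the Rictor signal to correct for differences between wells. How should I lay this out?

Use captured mTOR to correct between wells, and make Rictor a second outcome. Everolimus can lower Rictor recovery within two hours even when phospho-AKT is unaffected. If that happens in your myotubes, dividing by Rictor will shrink or erase the Raptor loss. Your signaling data cannot settle the matter, since phosphatases and feedback help set phosphorylation, while the bead signal depends on complexes enduring detergent.

The detailed evidence comes from mouse fibroblasts in digitonin. A decline in both partners is plausible in bovine cells and CHAPS, but you will need to establish it with this plan.

1. Split each preparation into starved, refed vehicle and refed everolimus groups. Feeding can itself increase Rictor association, and the starved group helps show whether the drug prevents that increase or reduces what was already there.
2. Begin with twelve hours of starvation, if the myotubes tolerate it. Add drug for the final hour and maintain it through an hour of refeeding. A harvest timed for peak phospho-AKT may be too early for interactions.
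3. From every lysate, measure captured mTOR, associated Raptor and Rictor, and input phospho-S6 and phospho-AKT. Compute partner/mTOR, then divide the everolimus value by its matched vehicle value.
4. Use at least four independent preparations, because shifts of a few tens of percent are easy to overlook. Extra wells from one lysate do not count.
5. Confirm with an IP and denaturing Western. This is particularly useful for your native fluorescent detection, where a covered epitope can resemble a departed partner.
6. Run sapanisertib alongside, at the lowest concentration that suppresses substrate phosphorylation. It competes with ATP and can lower phospho-AKT without reducing partner recovery, so it tests whether kinase inhibition alone accounts for any loss.

Should Rictor decline while phospho-AKT holds, report less recoverable mTOR-Rictor association. This alone would not demonstrate faulty capture, loss of mTORC2 output or dissociation in intact myotubes. Weakened complexes may separate only after lysis, and the mechanism is still open.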